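No peak for free DNA, so all of it must be packaged. That is the tempting verdict when plasmid-loaded lipid nanoparticles are run through an electrophoresis method designed for mRNA. In fact, loose plasmid travels alongside the particles and hides in their peak, emerging only under different running conditions.

Any instrument that spreads a mixture along one axis has this weakness. Things that land together look like one thing.

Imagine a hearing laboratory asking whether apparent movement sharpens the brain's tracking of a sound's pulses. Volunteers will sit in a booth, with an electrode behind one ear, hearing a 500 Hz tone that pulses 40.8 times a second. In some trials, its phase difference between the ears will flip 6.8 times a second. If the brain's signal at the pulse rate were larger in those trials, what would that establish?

The axis is now frequency, and again two things land together. The brain answers each flip, producing energy at multiples of the flip rate, called harmonics. The sixth falls exactly on the pulse rate, concealed like the plasmid among the particles. A response to flipping could thus be reported as better pulse tracking.

A modest increase is indeed what to expect, even though a single flip can briefly weaken the 40 Hz response. The harmonic may supply that increase, though this hasn't been tested directly, so the result would not establish sharper tracking.

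Chemists can separate their peaks, but no length of recording separates identical frequencies. The laboratory should inspect the neighbouring harmonics, at 34.0 and 47.6 Hz, where peaks similar in size to the increase would make overlap credible. It should then pulse the tone at 81.6 Hz. The harmonics seem to have faded there, making the pulse response safer for comparing conditions or checking recording quality.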